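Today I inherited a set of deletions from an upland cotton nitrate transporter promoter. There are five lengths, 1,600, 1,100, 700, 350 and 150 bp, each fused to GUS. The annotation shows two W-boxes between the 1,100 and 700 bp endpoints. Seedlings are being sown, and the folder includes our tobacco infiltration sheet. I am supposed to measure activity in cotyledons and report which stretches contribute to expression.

My biggest decision is the strain. The tobacco sheet calls for GV3101, but in cotton that could leave me a tenth of the signal available from LBA4404, and I might wrongly declare the short fragments dead. EHA105 would leave about a quarter. Detection is my main concern, so everything goes into LBA4404. The support for those ratios is slim, and I can check them by running the 1,600 bp construct in all three.

First I will confirm that our GUS contains an intron, so bacteria cannot contribute activity, and put a promoterless vector into the same strain.

I will resuspend each culture to OD600 0.8–1.0 in half-strength MS at pH 5.8, containing 3% sucrose and 165 µM acetosyringone. After a brief degassing, I will add 0.01% Tween 20 and treat every seedling alike. That recipe was tailored to EHA105, so my pilot must confirm it suits LBA4404. Silwet L-77 at 0.03–0.05% stays in reserve for inadequate signal, since it boosts wound-responsive transcription along with expression.

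For timing, I will sample the full-length and faintest constructs after three, four and five days. I want the day when the faint one stands furthest above background and the cotyledons still look healthy.

The main run needs at least three separate seedlings per construct. Slices of one cotyledon count only as technical replicates. Net activity is 4-MU per minute per milligram of protein, minus the promoterless value.

LBA4404 itself stresses the tissue, so I will run qRT-PCR on inoculated and untreated seedlings. ΔCt is the GhWRKY40 Ct minus the GhUBQ7 Ct, ΔΔCt is inoculated ΔCt minus untreated ΔCt, and induction is 2^(−ΔΔCt).

Finally, any drop between 1,100 and 700 bp might just mean that those W-boxes were responding to infection. I will repeat that pair in EHA105 with Tween before attributing it to normal regulation.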